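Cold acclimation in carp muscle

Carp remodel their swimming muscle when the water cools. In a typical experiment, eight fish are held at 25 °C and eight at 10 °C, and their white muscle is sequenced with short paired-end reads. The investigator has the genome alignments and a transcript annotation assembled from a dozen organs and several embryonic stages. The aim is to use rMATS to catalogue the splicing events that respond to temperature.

A hasty catalogue would include switches between isoforms that the muscle does not contain. rMATS builds candidate events from the annotation, so transcripts known only from brain or embryo create extra comparisons. The same reads can then yield a substantially longer significant list, containing both additional real events and events with an absent path. Probably the absent isoform borrows reads from expressed relatives that share its exons or junctions, although this explanation is untested. A strict P cutoff leaves some false events standing, because it tests whether counts change and takes the structures for granted.

Proceed as follows.

1. Make a second annotation containing the isoforms supported at either temperature. Prune gently, since removing real isoforms loses real events.
2. Run rMATS with each annotation on the same alignments. Realigning at this stage would mix in the effect of annotation on mapping.
3. Match events by coordinates, allowing the two paths to exchange labels. Flag calls found only with the broad annotation, but do not discard them, as many may be real.
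4. Verify each path of every significant event separately. This is the decisive step. The whole path should fit a transcript shown to be present by long reads or independent evidence from muscle. Failing that, require split reads across every defining junction. A cassette exon has three: upstream exon to cassette, cassette to downstream exon, and the skipping junction. The summed inclusion count can conceal a zero at either of the first two. Pool warm and cold fish, so that a form made at only one temperature survives.
5. For each annotation, divide unsupported calls by all significant calls. Repeat at several minimum read counts.
6. Confirm important events by RT-PCR.

Expect a larger unsupported share with the broad annotation. The evidence comes from a few synthetic genes, and these checks have not been validated as a filter, so step 5 is your guide to the size of the problem.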